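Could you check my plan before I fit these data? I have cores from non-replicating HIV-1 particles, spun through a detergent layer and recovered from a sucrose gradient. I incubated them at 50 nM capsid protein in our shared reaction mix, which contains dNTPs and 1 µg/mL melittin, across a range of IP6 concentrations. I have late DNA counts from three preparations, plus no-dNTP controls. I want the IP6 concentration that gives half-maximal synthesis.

Go ahead with the ordinary fit. A melittin dose that low is a concern when it has to open enveloped particles, because remaining membrane may protect the core and hide its need for IP6. Your cores lost their envelopes in the detergent layer, so there is no reason to titrate melittin.

Subtract the no-dNTP background, plot late copies against IP6 concentration, and fit a sigmoidal curve for each preparation. Check that the data reach an upper plateau, then report the midpoint and its spread across preparations as applying to isolated cores.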